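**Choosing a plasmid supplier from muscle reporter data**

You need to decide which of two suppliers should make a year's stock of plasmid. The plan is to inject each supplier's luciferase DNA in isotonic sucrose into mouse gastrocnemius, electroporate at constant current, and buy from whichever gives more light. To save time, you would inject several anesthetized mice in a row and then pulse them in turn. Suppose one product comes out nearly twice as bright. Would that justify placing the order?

Each light reading reflects both the DNA preparation and the conditions in the muscle when the pulses arrive. Sucrose lowers local conductance in mouse gastrocnemius, but the drop fades quickly and is gone by five minutes. At constant current, waiting just one minute cuts expression by about half. Injecting in batches creates unequal waits, which are enough to produce a twofold gap between equally good products. Late pulses still far outperform injection alone, so a clear signal does not show that the timing was right.

The probable cause is that recovering conductance lowers the voltage, and with it the field, although dispersal or breakdown of DNA may contribute. Immediate pulsing works in either case.

**What to do**

1. Prepare both products at 2 µg/µL in 10% sucrose. Do not dilute with saline, which raises conductance.
2. Load an injection needle carrying two 2 mm electrodes separated by 1 mm.
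3. Before insertion, connect the stimulator and set five 4 ms square pulses at 50 mA, with a 120 V limit.
4. In the anesthetized mouse, insert the needle until the first electrode is through the fascia.
5. Inject 50 µL, advance the final 2 mm to center the electrodes in the bolus, and pulse at once.
6. Record the voltage and calculate conductance as G = I/V, so that each light reading has a record of its delivery conditions.
7. Finish that mouse before injecting the next, alternate the suppliers, and image every animal at the same interval after treatment.

Do not award the order on a comparison made with batch injections. Treat the mice one at a time, pulsing each immediately, and choose the supplier from those readings.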